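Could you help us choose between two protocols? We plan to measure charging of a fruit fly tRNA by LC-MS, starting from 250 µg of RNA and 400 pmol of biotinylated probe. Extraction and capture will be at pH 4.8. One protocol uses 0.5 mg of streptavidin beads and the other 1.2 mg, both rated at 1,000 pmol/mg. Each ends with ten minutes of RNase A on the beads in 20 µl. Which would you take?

The usual fear is that the amino acid will fall off during handling, but your low pH protects that bond in either protocol.

What separates them is how far a helpful component exceeds demand. Once its job is done, its benefit levels off while its side effects can keep growing. Bacterial geneticists see this when they add too many donor cells to deliver DNA: repeated mating can kill the recipients, so fewer edited cells emerge.

Your smaller portion of beads already offers 500 pmol of sites for 400 pmol of probe. The larger one should capture little more, while crowding the tiny volume in which the product must be released. I would suspect it of giving smaller peaks, which you might blame on low charging.

Take the 0.5 mg protocol. In this kind of assay, doubling beads that already cover the probe can lose more than half the signal, probably because digestion suffers. That isn't established for your beads and tRNA, so divide one preparation among 0.25, 0.5 and 1 mg, with three tubes each. Correct for supernatant volume, since pellets retain wash buffer, and settle on the least mass that gives close to the best signal. If you need more, extract more flies and load more RNA.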